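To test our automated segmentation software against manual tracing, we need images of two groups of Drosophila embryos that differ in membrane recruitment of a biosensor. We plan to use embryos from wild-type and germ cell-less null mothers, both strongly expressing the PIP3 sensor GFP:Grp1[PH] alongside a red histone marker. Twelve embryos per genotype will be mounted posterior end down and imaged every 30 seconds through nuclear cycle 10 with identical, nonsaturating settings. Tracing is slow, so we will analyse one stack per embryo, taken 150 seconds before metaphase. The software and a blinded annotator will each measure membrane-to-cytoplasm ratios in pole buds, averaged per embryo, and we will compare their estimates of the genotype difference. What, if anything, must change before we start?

The quantity you care about is the agreement between software and annotator, and both will see the same stacks. The genotypes are there to supply a contrast, so we should judge each possible problem by whether it spoils that comparison.

The first worry is that embryos from germ cell-less mothers largely fail to make pole cells, which might leave nothing to trace. However, the failure lies in pinching buds off into cells, and you are measuring earlier, while buds should still be present. Germ cell-less also normally suppresses Torso signalling at the posterior, so losing it gives reason to expect more membrane PIP3 there.

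Mutant buds may be flatter, and shape affects how much membrane signal blurs into the cytoplasm. That would complicate a claim about lipid concentration. Here both methods receive the same blur, and if the software outlines shallow buds less accurately, that is exactly the kind of weakness your test should reveal.

Strong sensor expression could raise the cytoplasmic background or sequester some PIP3, and expression might not match perfectly between stocks. Again, this could alter the biological contrast, but it alters it for both readers. Your nonsaturating settings preserve the intensities they need.

Would one stack catch the groups at different stages? Recruitment may vary through the cycle, but the histone marker lets you count back five frames from metaphase in each embryo. Tracing more frames would add much labour and little independent information. Averaging buds within embryos correctly makes the embryo your unit, and twelve per genotype is reasonable because pairing the methods removes much of the variation between embryos. The annotator might guess genotype from shape, but has no software outlines to copy.

Nothing must change, so go ahead with the design as written. I am fairly confident it will give a fair test of the software, though less sure how large a genotype difference the two methods will be measuring.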